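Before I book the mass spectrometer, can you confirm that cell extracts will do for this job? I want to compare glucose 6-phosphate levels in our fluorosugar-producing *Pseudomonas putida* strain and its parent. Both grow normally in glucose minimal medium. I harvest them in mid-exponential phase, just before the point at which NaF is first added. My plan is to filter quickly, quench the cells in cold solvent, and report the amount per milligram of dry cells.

Yes, cell extracts suit this job. A sugar phosphate such as 5′-FDRP can end up mainly in the medium after a day or two in fluoride, which can injure membranes without visibly slowing growth. Your cells are collected before they encounter any fluoride, so that concern does not apply.

Filter and quench promptly, because glucose 6-phosphate turns over quickly. Add a labeled internal standard with the extraction solvent, make sure your chromatography resolves the hexose phosphate isomers, and divide the measured amount by dry weight as you planned.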